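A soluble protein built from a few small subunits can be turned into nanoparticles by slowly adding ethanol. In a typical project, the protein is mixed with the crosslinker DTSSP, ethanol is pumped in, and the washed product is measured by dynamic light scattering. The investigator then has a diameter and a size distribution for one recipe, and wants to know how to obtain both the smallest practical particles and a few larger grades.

A hasty reading would take that diameter as natural to the protein and prescribe extra DTSSP to stop growth sooner. Yet the DTSSP may already have enlarged the particles, and more can enlarge them further. It probably bridges clusters that ethanol has crowded together, although this explanation is untested. For the smallest grade, form the particles first and fix them afterward.

1. Prepare 1 mL of protein at about 3 mg/mL in phosphate-buffered saline, without crosslinker.
2. Add 4 mL of absolute ethanol at 1 mL/min, stirring at 600 rpm at room temperature.
3. Centrifuge at 15,000 × g for 15 minutes.
4. Sonicate the pellet into 1 mL of amine-free buffer, including about 3 mg/mL of coating protein if a shell is wanted.
5. Add DTSSP to 5 mM and stir for one hour at 4 °C.
6. Quench for 15 minutes with 30 mM Tris, pH 7.4.
7. Centrifuge at 20,000 × g for 30 minutes at 4 °C and sonicate into buffer.

Expect diameters of roughly 200 nm, somewhat larger with a coating than without.

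For larger grades, keep four volumes of ethanol and include increasing amounts of DTSSP during its addition. No general rule converts dose into diameter, so calibrate replicate batches against one fixed only afterward. The ethanol ratio is likely to be a weak control, except perhaps near the precipitation threshold. Check one ratio on either side of 4:1.

Measure all grades in the same aqueous buffer, and distinguish large particles from clumps by electron microscopy. Confirm that a reducing gel shows monomers. Measure protein recovery too, and if unfixed cores redissolve, use the lowest early dose that preserves them.

This guidance rests on one protein and one crosslinker. Lysine content, pH, concentration or another chemistry may alter the trend.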